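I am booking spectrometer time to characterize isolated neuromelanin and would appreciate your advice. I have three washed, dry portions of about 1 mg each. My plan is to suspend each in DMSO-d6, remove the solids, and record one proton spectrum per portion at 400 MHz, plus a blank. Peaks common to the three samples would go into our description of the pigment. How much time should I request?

Request several long sessions over about ten days, and spend them on successive extracts of one portion. Parallel first extracts can all contain the same loosely bound compounds, which your blank will miss. Each milligram releases only about 50 µg, so those traces can look convincingly like pigment.

Add 0.7 mL of DMSO-d6 and keep the stirrer turning very slowly for two days. You need no sonication. Spin the sample down, retain the solid, and measure the clear liquid with WATERGATE and around 8,000 scans, processing with 1.5 Hz broadening. Put fresh solvent on the retained solid and repeat this cycle two or three times with unchanged settings.

Overlay the series. Dolichol's resonances at 1.6, 2.0 and 5.1 ppm should last, whereas those at 3.7, 4.6, 5.5 and 7.2 ppm should fade. Reserve another session for water-suppressed DOSY, and treat anything moving faster than the 5.1 ppm resonance as suspect. Confirm the remaining assignments by COSY and HSQC.

Present the result as mainly the pigment's lipids, since its melanic part is effectively invisible.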